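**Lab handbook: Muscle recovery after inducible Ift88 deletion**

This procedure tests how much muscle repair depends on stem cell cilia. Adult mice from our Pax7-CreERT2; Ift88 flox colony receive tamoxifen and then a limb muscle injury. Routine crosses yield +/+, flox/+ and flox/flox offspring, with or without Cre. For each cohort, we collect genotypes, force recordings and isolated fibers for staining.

A quick comparison of knockouts against all other littermates can underestimate the defect. Cre-positive flox/+ mice lose one allele, which can be enough to reduce ciliation and regeneration.

1. Assign Cre-positive +/+ littermates as controls and give them tamoxifen too. They retain both copies while sharing any Cre or drug effects.
2. Exclude Cre-positive heterozygotes or report them separately. If they form two thirds of controls and carry half the knockout deficit, a third of the effect disappears.
3. Plan n ≈ 16(SD/difference)² mice per group from pilot data, for 80% power at 5% significance. Breed 8n pups from flox/+ pairs with one Cre allele between them, since each needed genotype is one in eight.
4. Normalize day 7 and day 14 tetanic force to preinjury force, because starting strength varies.
5. Count the percentage of PAX7-positive cells with a ciliary shaft on uninjured fibers in at least four mice per genotype. The heterozygote deficit is not well quantified, and simply spotting some cilia would miss it.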